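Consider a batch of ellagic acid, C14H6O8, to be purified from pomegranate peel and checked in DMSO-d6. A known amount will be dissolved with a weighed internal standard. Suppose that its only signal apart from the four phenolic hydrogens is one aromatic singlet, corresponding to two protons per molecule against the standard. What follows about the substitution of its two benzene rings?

Each unsubstituted position on a benzene ring carries one hydrogen, so the number of substituents is six minus the number of ring protons. A spectrum supplies that second number correctly only if every ring proton is visible.

That condition fails for salvianolic acid O in DMSO-d6, where an aromatic and an oxymethine proton stay out of sight until D2O brings them up as broad singlets. Hence a count below the formula's requirement calls for a few microlitres of D2O in the same tube and a second count.

Here the requirement is six hydrogens minus four phenolic ones, or two on carbon. In a fully relaxed spectrum, area is proportional to the number of nuclei, and the weighed standard puts that area on an absolute scale. The singlet supplies two, leaving a remainder of zero. They share one line because the molecule's symmetry makes them equivalent, one on each ring.

Each ring therefore has 6 − 1 = 5 substituted positions. Assign both as pentasubstituted from this spectrum, without adding D2O.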